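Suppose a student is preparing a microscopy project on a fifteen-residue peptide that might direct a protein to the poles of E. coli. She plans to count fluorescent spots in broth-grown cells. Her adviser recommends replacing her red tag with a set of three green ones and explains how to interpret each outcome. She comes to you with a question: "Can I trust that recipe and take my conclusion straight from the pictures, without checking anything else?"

Tell her to adopt the design and keep its checks. Here is what the advice rests on. In liquid-grown E. coli, the short peptide TlsN makes polar foci when it carries mCherry, and glycine and point-mutant controls behave just as you would hope. Put it on monomeric superfolder GFP, with arginine at 206, and the foci all but vanish. Make that GFP dimerize, through either R206A or N149Y, and they return. So mCherry foci plus mutant controls cannot prove sufficiency. She can count on that.

Whether her own peptide depends on its tag is an open question, and pictures alone can mislead, since a cleaved or scarce fusion may also lack foci. She should match linker, vector and induction, confirm intact fusions at similar levels on a blot, and see that the free tags stay diffuse while the full-length protein localizes with the monomer.

Then she counts cells with foci. If the monomeric fusion localizes, she writes "sufficient." If only the two dimerizing fusions do, she writes "sufficient when dimerized."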